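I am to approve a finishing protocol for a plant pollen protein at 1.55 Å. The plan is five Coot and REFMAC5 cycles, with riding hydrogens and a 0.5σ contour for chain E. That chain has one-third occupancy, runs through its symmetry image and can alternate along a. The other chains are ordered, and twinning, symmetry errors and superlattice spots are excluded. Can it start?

I pause at using a threshold to sort two things that are in the same place. A lower threshold helps with a faint object standing alone. With two equally faint objects superimposed, it just shows more of both.

So at 0.5σ I would see E tangled with its image, and could spend five cycles fitting rotamers and waters to the wrong molecule. I won't approve this version.

I'll give the two orientations separate sites in a working cell with a′ = 3a, checking that the symmetry operators reproduce clash-free packing. E goes in once and each ordered chain three times, all at occupancy 1. After REINDEX with (3h, k, l), I must extend the existing free-R flags over the unmeasured reflections, since that makes REFMAC5 fill them in and separate the density. I'll build at about 1.5σ, regenerate the translated chains from one corrected copy each round, and refine with NCS restraints. Then I'll delete the duplicates, return to the measured cell with E at 0.33, and refine once against the original data for deposition.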